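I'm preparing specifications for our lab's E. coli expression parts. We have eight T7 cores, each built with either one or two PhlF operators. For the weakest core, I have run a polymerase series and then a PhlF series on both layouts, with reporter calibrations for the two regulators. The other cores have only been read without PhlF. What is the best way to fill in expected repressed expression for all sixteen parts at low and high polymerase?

Give each layout a leak coefficient and scale it by each part's drive. Copying your weakest core's floor would flatter every stronger part, because the output that survives saturating repressor grows with x = T/K_A, polymerase level over core activation constant.

Your table should come from G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with R denoting PhlF level.

Begin with polymerase-free readings of all sixteen, adding any host transcription to that part's background β. Estimate α, K_A and m from the polymerase series without fixing m at 1. Unrepressed readings below saturation then give the other cores' K_A values.

Next, repeat the PhlF series at fairly strong drive if your weak core's plateau is barely above background, since δ would be poorly determined. Extend it until output flattens while PhlF still rises. For each layout separately, fit K_R and n and calculate δ = (floor − β)/x.

Before circulating the specifications, measure your strongest core fully repressed at both polymerase levels. Each layout's floor minus β should be proportional to x. Judge agreement on logarithmic axes, where off-state errors stay visible.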